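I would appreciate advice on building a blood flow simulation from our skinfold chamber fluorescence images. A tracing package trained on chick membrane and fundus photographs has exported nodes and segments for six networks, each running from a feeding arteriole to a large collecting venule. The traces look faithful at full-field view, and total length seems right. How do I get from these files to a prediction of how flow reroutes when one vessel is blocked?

Verify the nodes before assigning any resistances, beginning with the collecting venules. Such a package can render one very thick vessel as an interconnected network and register one fork repeatedly. Junction counts may be around ten times a person's even when length and appearance are convincing. Your simulation would treat the false loops as bypass routes.

Decide whether capillaries belong in the model. With the overlay off, have one person mark junctions along the widest vessels and in one fine-vessel patch per network. Then examine the overlay closely, expecting a single centerline in each lumen and a single node at each fork. List internal cross-links, duplicate nodes, artifacts and missed branches separately, and calculate automated/manual counts for the same regions.

If false nodes are common, trace the six networks by hand, allowing roughly twelve minutes each, and simulate the blockage on those. Rescaling a count cannot repair connectivity, and automatic node merging would need testing on fresh images. Evidence on the size of this error is slim, so let your own comparison decide.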